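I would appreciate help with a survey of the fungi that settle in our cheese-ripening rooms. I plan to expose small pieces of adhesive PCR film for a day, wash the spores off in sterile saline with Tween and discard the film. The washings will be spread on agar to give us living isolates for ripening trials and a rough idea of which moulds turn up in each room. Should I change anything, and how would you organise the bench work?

Each colony on your plates will come from a spore, clump or hyphal fragment that landed on the film, came off in the wash and was still able to grow. Your processing therefore has to keep the fungi alive.

Taking spores off film calls for more suspicion when the aim is to extract their DNA. An acetone or ethanol soak followed by extraction of the dried residue can lose all qPCR signal, for reasons that remain unknown. For that job I would bead-beat the film, which on limited evidence can recover about as much DNA as film-free spores. I would also spike-test any other adhesive, since some fail and looking intact is no guarantee.

You want living isolates, however, and beating would destroy the spores. Washing is the right choice, and I would do it this way.

1. Cut equal pieces with sterile tools and expose them for the same time. Carry unexposed pieces along as blanks.
2. Bring them back in separate sterile containers and process them that day.
3. Cover each piece with 2 mL of sterile saline containing 0.05% Tween 80, keeping the sticky face clear of the tube wall. Vortex without beads and remove the film.
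4. Spread 100 µL of the wash, and of a tenfold dilution, on duplicate plates of malt extract agar with chloramphenicol. Treat the blanks identically.
5. Incubate at 20 to 25 °C for about a week, checking often so that fast growers do not cover the rest.
6. Check that the blanks are clean and record the colony types from each room. These represent what washed off and grew, so do not report them as total deposition.
7. Subculture well-separated colonies until they are pure, and have them identified and checked for food safety before any ripening trial.

Go ahead with the saline wash and plating as you planned.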